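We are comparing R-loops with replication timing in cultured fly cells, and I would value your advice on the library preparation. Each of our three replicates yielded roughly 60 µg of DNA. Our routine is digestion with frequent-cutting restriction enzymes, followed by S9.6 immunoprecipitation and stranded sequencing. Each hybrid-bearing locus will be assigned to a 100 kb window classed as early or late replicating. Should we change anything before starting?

Keep your routine. The cutting enzyme becomes a concern when someone needs the position of the hybrid–duplex junction, which restriction fragments overshoot. In that case I would recommend an overnight mung bean nuclease digest (5 U per 100 µl, 37 °C) to trim to the junction with the hybrid intact, and I would avoid S1 because it can displace boundaries. Your windows are vastly larger than your fragments, however, so trimming would almost never change an assignment. You also have plenty of material.

Digest all three replicates to completion under the same conditions. Set aside input DNA, and process an RNase H-treated control beside each immunoprecipitation. After sequencing, keep peaks that are enriched over input, recur between replicates and vanish in the control.

Assign each peak to a window by its midpoint, then compare the frequency of positive loci in early and late windows. Use matched input, since early-replicating DNA is overrepresented in dividing cells, and account for gene density and expression before attributing any difference to timing.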